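Materials sold under one name need not behave alike, because a specification controls only so much. Consider fucosidase, an enzyme bought to remove the sugar fucose from sugar chains. Preparations from bovine kidney can help digest chains that have no fucose, probably because a second enzyme comes along in traces. The analyst then counts fucose that isn't there.

Or consider the oxidase test, a colour reaction used in naming bacteria. Stenotrophomonas maltophilia can read positive with one manufacturer's product and negative with another's, for unknown reasons, and so receive the wrong name. Each time, something belonging to the reagent is attributed to the specimen.

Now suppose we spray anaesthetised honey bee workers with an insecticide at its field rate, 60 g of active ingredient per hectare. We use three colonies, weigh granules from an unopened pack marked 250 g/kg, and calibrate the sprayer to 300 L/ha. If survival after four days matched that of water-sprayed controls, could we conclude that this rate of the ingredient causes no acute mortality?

Notice that we are judging a substance through one unexamined purchase, whose quirks will recur however often we repeat the work. The granules are our enzyme preparation, and survival is the reading we would credit to the specimen. If they are a fifth understrength, the bees face 48 g/ha, and we clear a rate that we never tested.

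So we cannot conclude it yet. Pesticide content really can miss the label by that much, either way, though unlike the oxidase puzzle this can be measured directly. Assay three portions of the pack chromatographically against a certified standard, and weigh from the result. Then analyse the spray solution, measure the deposit, and multiply the two. Make the claim only if that delivered rate reaches 60 g/ha.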